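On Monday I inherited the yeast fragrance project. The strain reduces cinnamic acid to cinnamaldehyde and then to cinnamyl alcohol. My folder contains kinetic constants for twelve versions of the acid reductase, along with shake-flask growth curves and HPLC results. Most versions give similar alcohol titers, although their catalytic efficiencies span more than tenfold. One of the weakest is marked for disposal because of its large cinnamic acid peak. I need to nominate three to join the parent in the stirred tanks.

The thing that catches my eye is cinnamaldehyde, a reactive compound that inhibits yeast. Flasks may carry too little flux for it to build up, whereas a tank could push its formation beyond its removal. Cells would suffer, and some aldehyde could return to acid. I therefore cannot treat an acid peak as proof that I need more speed.

That weak version stays, provided its growth is normal and its titer is within replicate scatter of the parent's. I will apply the same test to all twelve. Next I will order those that pass by kcat × S/(Km + S), divided by the parent's value, trying low and high substrate levels for S and cross-checking with kcat/Km. My nominees will be the slowest, the top flask producer, and one in the biggest gap left between activities.

I want time courses of alcohol, acid, cell density and ideally cinnamaldehyde. The case for slow enzymes rests on little evidence, so if mine wins, I will see whether a weaker promoter also helps the parent. Any winner needs repeat runs and fed-batch before new mutations.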